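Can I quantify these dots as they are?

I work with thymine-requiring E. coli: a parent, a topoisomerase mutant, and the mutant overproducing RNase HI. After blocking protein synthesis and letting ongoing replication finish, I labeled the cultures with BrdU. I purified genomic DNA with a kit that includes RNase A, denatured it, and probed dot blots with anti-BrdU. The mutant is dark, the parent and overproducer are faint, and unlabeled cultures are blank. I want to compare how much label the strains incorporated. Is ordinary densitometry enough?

Yes, ordinary densitometry with a loading correction suits this experiment.

The same strain pattern would need more care on a blot probed with S9.6, the antibody used for DNA:RNA hybrids. S9.6 also binds double-stranded RNA, which can get through a kit's RNase A treatment and can itself drop when RNase HI is overproduced. On those blots, you treat all samples with RNase III and count only what added RNase H removes.

Your antibody, however, detects BrdU incorporated into DNA. Leftover double-stranded RNA does not carry that label, so those digests would have no false signal to remove. Proceed as usual:

1. Measure each preparation with a DNA-selective fluorescent dye and bring all of them to the same concentration. Use several independent cultures per strain, labeled for the same time.
2. Denature the samples identically and spot a twofold dilution series of each on one membrane. Include unlabeled DNA from every strain.
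3. Fix the DNA, block the membrane, probe it and take an unsaturated image. Your existing blots will do if they meet these conditions.
4. Measure each dot with the same size of circle and subtract the local membrane background. Keep only dilutions where intensity is proportional to loading.
5. Calculate incorporation as (labeled signal − matching unlabeled signal) / nanograms of DNA spotted.
6. Divide by the parent's value on that membrane, and plot the individual cultures with their mean. If the parent is too faint to measure reliably, show the values per nanogram without a ratio.

If the difference holds, report that the mutant incorporates more BrdU per unit of DNA under these conditions, and that RNase HI overproduction reduces this. That is consistent with replication primed from R-loops, although the quantity you have measured is label incorporation.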